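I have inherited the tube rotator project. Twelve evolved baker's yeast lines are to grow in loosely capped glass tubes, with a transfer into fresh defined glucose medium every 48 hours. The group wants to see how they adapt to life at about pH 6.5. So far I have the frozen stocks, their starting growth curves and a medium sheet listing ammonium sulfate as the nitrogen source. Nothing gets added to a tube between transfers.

Each tube is a small batch culture, so ammonium uptake will acidify it in every cycle. I would end up selecting for growth in acid.

Could I just buffer harder? Near neutrality, citrate-phosphate at only about 35 mM can prolong lag, and I would be selecting for buffer tolerance. Urea alone is no escape, because it can slow growth badly and sends pH upward. What I need is 2.5 g/L each of ammonium sulfate and urea, which preserves growth while cancelling much of the drift.

I'll add those to 20 g/L glucose, our supplement and 1.7 g/L yeast nitrogen base lacking amino acids and ammonium sulfate. The remaining drift needs only 14.2 mM Na₂HPO₄ and 2.9 mM citric acid. That ratio is interpolated, so I'll check the finished pH and trim it with either stock. Urea breaks down when heated, so I'll filter the medium.

I should allow for a drop of roughly half a unit. I can't assume tubes behave like flasks, so I'll first follow pH and growth through one cycle beside ordinary medium.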